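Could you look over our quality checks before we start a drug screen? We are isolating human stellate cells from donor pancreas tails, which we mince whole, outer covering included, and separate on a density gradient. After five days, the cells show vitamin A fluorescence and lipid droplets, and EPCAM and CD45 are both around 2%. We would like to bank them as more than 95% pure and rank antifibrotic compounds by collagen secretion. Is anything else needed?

A label of 95% purity could count mesothelial cells as stellate cells, and your ranking would then blend the responses of both. The outer covering supplies mesothelium, which EPCAM and CD45 checks miss. Mouse preparations can be approximately one-third mesothelial while looking convincing by retinoid, droplets and FABP4. That estimate is tentative and does not establish the human fraction, so I would proceed as follows.

1. Sample each donor's culture at the stage you will dose it, because growth can shift the mixture.
2. Measure MSLN and UPK1B by qPCR alongside the fibroblast gene DPT. Substantial expression of the first two points to mesothelium.
3. Confirm that your GPM6A antibody labels the surface lining in human pancreas sections, then count positive cells among all nuclei in your cultures.
4. If many are positive, postpone banking. In mice, the remedy is to add SCA1 selection to a retinoid-positive, F4/80-negative sort, but humans have no direct SCA1 ortholog. Try trimming off the surface before digestion, or validate a human sorting panel.
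5. Accept either change only if the mesothelial markers drop while DPT persists.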